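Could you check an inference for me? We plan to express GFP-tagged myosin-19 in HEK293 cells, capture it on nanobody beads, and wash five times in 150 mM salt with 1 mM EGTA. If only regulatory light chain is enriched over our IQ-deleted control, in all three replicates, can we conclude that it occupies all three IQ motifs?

Your complexes must spend time away from free partners before anyone looks at them. Whatever lets go quickly is then lost, just as reliably in every replicate. This is possibly why electron microscopy misses some antibodies boosted by influenza vaccination: weakly attached fragments may drop off the vaccine antigen during purification.

Your heavy chain is in the antigen's position, and calmodulin is probably what drops off. You would undercount it and award its sites to the survivor.

So no, that result would identify only the tightest binder. Calmodulin can be missing from an EGTA pulldown of myosin-19, yet it is needed for full speed in EGTA and appears to fill two of the three motifs.

Add a pulldown in 1 mM calcium, where calmodulin is recovered. Then titrate each chain, alone and together, into gliding assays in EGTA, covering 0–10 µM calmodulin. A rise in speed points to vacant sites. Don't routinely add spare regulatory chain, because it slows the calmodulin-supplemented motor, probably by competing for those sites.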